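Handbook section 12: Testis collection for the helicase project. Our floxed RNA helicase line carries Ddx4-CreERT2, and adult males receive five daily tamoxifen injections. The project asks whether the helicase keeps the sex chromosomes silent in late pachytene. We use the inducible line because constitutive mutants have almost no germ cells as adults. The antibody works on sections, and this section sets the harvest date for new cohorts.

The constitutive mutant's missing germ cells warn that deficient spermatocytes may die without replacement.

1. Pilot days 0, 2, 4, 6 and 8 after the last injection, because protein can vanish within days without division.
2. Count late pachytene cells per tubule against tamoxifen-treated controls and score their helicase-negative fraction, because proportions alone hide losses.
3. Harvest on the earliest day when most are negative and counts remain near normal, provisionally day 2. Waiting weeks can leave mainly cells that escaped deletion, which masks the defect.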